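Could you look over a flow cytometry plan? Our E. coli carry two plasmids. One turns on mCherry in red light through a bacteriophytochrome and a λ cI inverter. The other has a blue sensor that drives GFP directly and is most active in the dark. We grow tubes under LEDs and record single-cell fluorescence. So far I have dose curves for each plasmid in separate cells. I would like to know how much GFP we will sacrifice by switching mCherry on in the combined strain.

Most people would take the tube without red light as the undisturbed baseline and expect GFP to fall as mCherry takes up ribosomes. But that baseline is where your inverter makes the most cI, and high cI can lower expression from a circuit with no designed cI target. Red light may actually raise your GFP.

1. Write down the repressor level for every tube. It is high without red and low with red, so provisionally expect the least GFP when mCherry is off. Confirm that the GFP plasmid has no cI inverter, since two would share one repressor pool.

2. Cross several red and blue intensities, including zero for each, and record both colors in replicate cultures. Include red levels around 1–2 µW/cm², which may already give a half-maximal response. Add blue-only tubes, because strong blue can activate the red sensor. For pulses, multiply peak intensity by the fraction of time on.

3. Compensate for spectral spillover, gate consistently, and subtract the signal of nonfluorescent cells. Events are already single cells, so do not divide by OD.

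4. With blue off, calculate R = GFP with red / GFP without red. A value above one suggests suppression associated with cI, and a value below one suggests mCherry burden. Near one, the circuits may be independent or the effects may cancel.

5. Repeat with the same red sensor lacking the inverter. If GFP stops responding to red, the inverter is implicated. This version reverses the mCherry response and can peak about sevenfold lower, so it does not match burden.

6. To separate the causes, try keeping the inverter and deleting mCherry. Suppression should remain while reporter burden disappears, although this check is still unproven.

The evidence for this effect is narrow and gives no general size. Use your own R before budgeting for any loss.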